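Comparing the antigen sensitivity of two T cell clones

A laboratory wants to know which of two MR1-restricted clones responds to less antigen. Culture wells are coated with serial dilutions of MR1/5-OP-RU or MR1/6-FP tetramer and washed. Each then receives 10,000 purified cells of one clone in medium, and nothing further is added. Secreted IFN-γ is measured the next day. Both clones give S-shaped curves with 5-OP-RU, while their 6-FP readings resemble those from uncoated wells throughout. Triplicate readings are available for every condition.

Begin by asking how the antigen reaches the T cell. When soluble tetramer is supplied to dendritic cells, they take it up, and MR1/6-FP can cause activation at the highest doses. That effect, so far described for one clone, is why such cocultures need their own validation of the control. Here the tetramer is fixed to the plate and the wells contain only T cells. The assay measures direct recognition, so the flat control can be accepted and the standard analysis used.

First, establish each clone's background from its uncoated wells. Plot the replicate readings against the logarithm of coating concentration, showing the 6-FP values alongside as the negative control.

Second, fit each clone's 5-OP-RU data to

response = bottom + (top − bottom)/(1 + (EC50/dose)^h).

Bottom and top are the plateaus, h is the slope, and EC50 is the coating concentration giving a response halfway between the plateaus. Check that the data define both plateaus and that the residuals show no trend. The flat 6-FP series needs no fit.

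Third, fit the two clones together twice, once with a shared EC50 and once with separate values. Let the other parameters differ between clones in both fits. Record each fit's residual sum of squares, SS, and residual degrees of freedom, df.

Fourth, calculate

F = [(SS shared − SS separate)/(df shared − df separate)]/(SS separate/df separate).

Refer this to the F distribution with 1 and df separate degrees of freedom. A small P value supports a difference in sensitivity.

Finally, report both EC50 values with confidence intervals, and confirm the ranking in independent runs. The clone with the lower EC50 is the more sensitive, even if the other secretes more cytokine at saturation. Both clones can be described as responding selectively to immobilized MR1/5-OP-RU over the range tested, and no presenting-cell experiment is needed to support that conclusion.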